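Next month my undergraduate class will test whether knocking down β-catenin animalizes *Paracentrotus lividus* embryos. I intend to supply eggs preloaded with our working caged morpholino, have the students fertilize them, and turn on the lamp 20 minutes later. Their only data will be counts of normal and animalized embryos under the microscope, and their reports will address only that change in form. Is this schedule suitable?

It is suitable. Activation after fertilization causes trouble when someone takes unchanged skeletogenic transcript levels as evidence of independence from β-catenin. Your students are asking only about animalization, and most embryos released at 20 minutes become animalized and resemble those blocked before fertilization.

Give each bench illuminated uninjected embryos and injected embryos kept from the lamp. Up to about 40% of the latter may gastrulate late, so teach students to distinguish delay from animalization. Have them compare the animalized fraction across dishes, and run the practical as planned.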